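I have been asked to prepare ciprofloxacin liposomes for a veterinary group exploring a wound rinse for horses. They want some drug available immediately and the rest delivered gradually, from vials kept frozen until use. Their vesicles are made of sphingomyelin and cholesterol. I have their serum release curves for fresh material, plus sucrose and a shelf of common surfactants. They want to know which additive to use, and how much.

My first impulse is to pick whatever works in liquid and trust the sugar. But with hydrogenated soy phosphatidylcholine/cholesterol vesicles, polysorbate 80 clumps the lipid on freezing even in sucrose, while polysorbate 20 and Brij 30 do not. The reason is unknown, the evidence is slim, and my lipid is different. Every candidate therefore needs a test freeze.

The fresh curves won't carry over either. Freezing crystallizes the trapped ciprofloxacin, leaving less in solution to drive release. My working guess is that a compatible surfactant will set the immediate dose, while the rest escapes about half as fast as before. That would suit this job.

I'll start at 12.5 mg/mL drug and 90 mg/mL sucrose, checking that sugar outweighs lipid about fourfold, because half that invites clouding. I'll try polysorbate 20 at 0.05%, 0.1%, and 0.2%, and Brij 30 across 0.05–0.3%. Some material stays unfrozen, and some gets frozen without surfactant.

After mixing and a thirty-minute rest, 1 mL portions go into liquid nitrogen. I'll thaw them at room temperature, vortex, and look at them then and half an hour later. Sediment or deepening haze disqualifies a sample. Larger vesicles alone do not, since crystals can stretch them, which cryo-electron microscopy would show.

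Most leakage happens during freeze-thaw, so I'll select the concentration from free drug measured straight after thawing. Then I'll incubate in 50% serum at 37°C. With R as percent free drug at zero or thirty minutes, 100 × (R30 − R0)/(100 − R0) gives release from the trapped portion.

Finally, I'll overlay B + (1 − B/100) × F(t), using the percent burst B and the percent release F(t) of vesicles frozen without surfactant. If my curve departs from it, the additive is probably altering the rate too.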